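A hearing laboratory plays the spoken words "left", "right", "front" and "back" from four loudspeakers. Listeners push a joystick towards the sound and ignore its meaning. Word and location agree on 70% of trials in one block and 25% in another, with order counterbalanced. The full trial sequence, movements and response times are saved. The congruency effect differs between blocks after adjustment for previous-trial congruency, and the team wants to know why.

**Question 1. Why does it matter that only four words keep recurring?**

Nearly every word has been heard recently, and it retrieves the movement made on that occasion. Listeners respond faster when that movement is needed again. The occasion is usually more than one trial back, beyond the reach of previous-trial covariates.

For k locations and congruent proportion p, matches have probability p on congruent trials and (1 − p)/(k − 1) on incongruent trials. The gap is 0.6 in the 70% block and zero in the other. This imbalance can generate the whole interaction without sustained control or cumulative learning.

**Question 2. How should the team analyse the recordings?**

1. Before any exclusions, find each word's most recent occurrence within listener and block, from any loudspeaker.
2. Code `match` as +0.5 when the movement made then is required now, and −0.5 otherwise.
3. Code current, previous-trial and last-occurrence congruency as ±0.5 (`cong`, `prev_cong`, `last_cong`).
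4. Exclude each word's first presentation per block, and trials with errors on the current trial, previous trial or last occurrence.
5. Test whether block position moderates the interaction. If so, analyse first blocks separately.
6. Fit a multilevel response time model with `cong * block_type`. On the same trials, separately add `cong * prev_cong`, `match` and `cong * last_cong`, which represents retrieved control states. Track the block interaction and its confidence interval.
7. Fit both retrieval accounts together, then drop each and compare fit, since either alone may absorb the effect.

**Question 3. What can they conclude?**

If `match` removes the interaction, retrieving the latest episode suffices, although control might still appear with unbiased diagnostic items. A remainder could be control or contingency learning. The retrieval accounts cannot be fully separated, because two congruent presentations of a word always share a movement. Evidence across laboratories is mixed, so check that the interaction falls by roughly 0.6 times the matching benefit.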